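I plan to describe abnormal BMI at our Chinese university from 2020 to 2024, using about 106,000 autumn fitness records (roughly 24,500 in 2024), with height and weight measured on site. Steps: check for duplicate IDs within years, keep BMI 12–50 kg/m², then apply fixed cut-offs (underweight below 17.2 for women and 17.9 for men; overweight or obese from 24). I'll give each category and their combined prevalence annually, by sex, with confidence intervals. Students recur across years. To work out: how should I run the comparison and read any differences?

The main question is whether recurring students undermine the comparison. After duplicates are removed, each student appears only once within a year, so recurrence does not affect the annual prevalences or their intervals. It matters only for the uncertainty of comparisons across years. Because a student's BMI category tends to persist, treating adjacent years as independent would usually overstate the uncertainty of their difference, while pooling all years as independent records would understate the uncertainty of an overall sex difference. Clustering on student ID handles both.

Precision will be good. With roughly 10,000 students of one sex in a year and an illustrative prevalence of 25%, the 95% interval is about ±0.85 percentage points. Small changes may therefore be statistically significant, and their size and consistency will be more informative than their p-values.

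On-site measurement and fixed cut-offs put all five years on the same scale, and the 12–50 filter should remove very few valid records. Reporting by sex keeps a changing sex ratio from appearing as a trend. The separate categories also show when falling underweight and rising overweight cancel in the combined figure.

I will tabulate annual counts and prevalences by sex, with Wilson 95% intervals, for underweight, overweight or obesity, and the two combined. For each outcome, I will fit a logistic generalised estimating equation with categorical year, sex and their interaction, using an independence working correlation and robust errors clustered on student ID. From it I will report percentage-point differences with intervals, taking 2024 versus 2020 as the main contrast and using the intervening years to show the shape.

The plan can go ahead. A difference whose interval excludes zero, particularly a sustained one of a couple of points or more, can be read as a change in prevalence among the university's tested students, under the stated cut-offs.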